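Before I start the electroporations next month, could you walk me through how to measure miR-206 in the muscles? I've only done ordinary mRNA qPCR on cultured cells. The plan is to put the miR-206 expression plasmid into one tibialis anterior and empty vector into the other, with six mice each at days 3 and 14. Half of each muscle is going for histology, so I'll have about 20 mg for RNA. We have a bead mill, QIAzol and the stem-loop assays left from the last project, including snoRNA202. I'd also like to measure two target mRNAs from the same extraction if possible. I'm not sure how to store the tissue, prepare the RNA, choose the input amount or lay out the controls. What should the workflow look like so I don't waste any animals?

One extraction from 20 mg will cover miR-206 and both mRNAs. Practice on spare muscle first, and ideally pilot the electroporation in two mice. Regenerating fibers strongly upregulate miR-206, so treat both legs identically and include a few untouched muscles to reveal the injury effect.

Transfection is patchy, so split each muscle consistently across the injection site, with a GFP reporter in both legs if possible. Snap-freeze the RNA half immediately and store at −80°C.

Drop it frozen into 700 µL QIAzol and mill with a 5 mm steel bead for two 2-minute runs at 25 Hz. Add 140 µL chloroform, spin, and purify the aqueous phase on a miRNeasy column with 1.5 volumes of ethanol, or precipitate with isopropanol. Expect several micrograms. Treat with DNase, since plasmid carries through either method and can read as miR-206.

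Use 10 ng per stem-loop RT for miR-206 and snoRNA202, then run triplicate qPCRs with no-RT and water controls. Most plasmid signal in these assays needs RT, so a clean no-RT control doesn't exclude it. In the pilot, compare DNase-treated and mock-treated RNA to see how much plasmid contributes, and run plasmid alone with and without DNase to confirm digestion. Test the old assays on a dilution series beforehand. For the mRNAs, make ordinary cDNA from 500 ng and use two references, such as Rplp0 and Tbp, checking that all references hold steady after injury.

Process each mouse's legs together, calculate fold change against its empty-vector leg, and run paired statistics on ΔCt. Save some histology sections for target staining, since repression can be clearer in protein.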